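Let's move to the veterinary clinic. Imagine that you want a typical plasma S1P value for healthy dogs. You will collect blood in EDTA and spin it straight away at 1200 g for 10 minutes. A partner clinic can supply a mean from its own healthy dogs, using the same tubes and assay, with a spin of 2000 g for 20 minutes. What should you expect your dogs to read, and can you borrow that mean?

Most of you will say that your dogs must read higher, since a gentler spin leaves more platelets. But S1P can fall and then rise as spinning intensifies. In fresh citrate plasma from healthy humans, a long, hard spin reads slightly above a moderate one that removes most platelets. Laboratories disagree on the direction, and the pattern is not established for dogs or EDTA, so you have to find out in your own tubes.

First, take several dogs and divide each one's fresh blood in two. Spin one portion your way and the other the partner's way, both immediately, and lift off the plasma at once.

Second, count the platelets before you freeze anything. Give this step the most care, because leftover platelets can raise S1P far more than a hard spin does. In EDTA plasma, a spin like yours can leave a couple of hundred thousand per microliter.

Third, measure S1P in both portions, keeping them at −80 °C until the assay.

Fourth, act on the counts. If they are low, keep your spin, whichever portion has more S1P. If they are high, give the separated plasma another 10 minutes at 15,000 g before freezing. That takes out nearly all the platelets. Then run the comparison again to learn whether S1P has moved.

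Fifth, use the pairs from your final procedure to convert the mean. For each dog, divide your reading by the reading from the partner's protocol. Take natural logarithms, average them, and exponentiate:

factor = exp(mean(ln(yours/partner's)))

Make sure both clinics treat dilution alike, and multiply the partner's mean by that factor.

And if you can't get paired samples? Then apply no factor, give every dog the same prompt, moderate spin, and compare your animals only with others prepared identically.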